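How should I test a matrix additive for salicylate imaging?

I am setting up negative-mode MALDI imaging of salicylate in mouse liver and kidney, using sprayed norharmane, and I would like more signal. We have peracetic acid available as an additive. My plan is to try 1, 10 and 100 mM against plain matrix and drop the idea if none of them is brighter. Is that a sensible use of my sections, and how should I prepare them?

Start at 5 mM, which your series skips. On these tissues, that dose raises the signal from spotted salicylate roughly 1.5- to 3-fold, and it also raises the signal after aspirin dosing. At 1 mM you get little, and at 10 mM the entire gain is gone. In kidney, 10 mM actually leaves you with half the plain-matrix signal or less. Your plan would have you discard an additive that works.

1. Cut adjacent sections from undosed tissue and dry equal droplets of 1 mM salicylate on them, so that each coating has the same amount to detect.
2. Make fresh norharmane at 10 mg/mL in 70% acetonitrile with 0.1% trifluoroacetic acid. Prepare one portion plain and another containing 5 mM peracetic acid. Handle the stock in a fume hood, as it is a corrosive oxidizer.
3. Spray 20 passes at 70 °C, with a flow of 0.1 mL/min, a nozzle speed of 1000 mm/min and 2 mm between tracks. Aim for three separate sprays of each mixture, so that you can see how much sprays vary.
4. Check that the coating is even enough for your pixel size. The crystals are smallest and look most uniform at 5 mM, but let reproducible signal decide the dose.
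5. Acquire in negative mode with identical settings, and compare raw intensity at m/z 137.02.
6. If 5 mM beats plain matrix by more than the scatter between sprays, adopt it. Measure it out carefully each time, since the exact optimum and the edges of the useful range have not been mapped.
7. If it does not, check the strength of your peracetic acid stock, then try 2, 3.5 and 7 mM against plain matrix. Stay with plain matrix if none helps.

Spend your first sections on 0 versus 5 mM.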